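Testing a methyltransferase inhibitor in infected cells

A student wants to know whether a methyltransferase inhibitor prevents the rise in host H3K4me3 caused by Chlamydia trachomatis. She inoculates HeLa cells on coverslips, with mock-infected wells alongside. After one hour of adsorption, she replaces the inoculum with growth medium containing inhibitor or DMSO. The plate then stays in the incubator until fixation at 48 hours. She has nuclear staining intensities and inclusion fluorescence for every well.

The right comparison is inhibitor against DMSO, each referred to its mock-infected wells. A medium change complicates such experiments when it comes partway through infection, because feeding at around 24 hours partly suppresses later hypermethylation. Here the inhibitor arrived with the medium that every infection receives after adsorption, and the cultures were never fed again. The DMSO wells therefore show the ordinary, full response. Compare nuclear intensities with inclusions masked out, and check inclusion fluorescence, since an inhibitor that slows bacterial growth can lower the mark indirectly.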